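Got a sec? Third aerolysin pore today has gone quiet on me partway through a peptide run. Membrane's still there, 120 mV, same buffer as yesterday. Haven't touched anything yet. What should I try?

Most likely a peptide is stuck in the pore. Keep recording, note the current, then go to 0 mV for a few seconds, reverse to about 100 mV for five to ten seconds, and return. Repeat a few times if needed, but avoid the zap button, which may break the membrane.

If that doesn't restore events, let the current at 120 mV guide you:

1. If it is stuck well below the open level, the pore is still blocked or has gated. Rest it at zero for a minute, then try brief reverse pulses at around 150 mV. Failing that, gently exchange the cis solution. If it reopens, resume at 80 to 100 mV with a half to a quarter as much peptide. For hydrophobic microcystins in 4 M KCl, try 25 nM or less at about 160 mV instead, since they linger at lower voltage.
2. If it is at the normal open level, the pore is fine and peptide isn't arriving or being detected. Check the polarity and look for events in the raw trace, then mix gently and add a fresh aliquot. If events return and fade again, suspect adsorption or aggregation.
3. If it is essentially zero at both polarities, check the capacitance. A normal value suggests a lost or fully closed pore, so you need another insertion. A marked fall suggests a thickened membrane, which needs reforming. Almost no response points to a broken connection, so look for a bubble, low liquid level or bad electrode contact.

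With three in one day, I'd suspect something they share, particularly today's peptide aliquot. Before adding anything to the next pore, record in buffer alone for about as long as the others lasted. If it stays open, use a fresh aliquot, spin it for five to ten minutes at top speed in a microfuge, and start low. If it goes quiet without peptide, clean the chamber, check the buffer pH and use freshly activated aerolysin.

The data from before each silence should still be usable if the baseline and event rate were steady.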